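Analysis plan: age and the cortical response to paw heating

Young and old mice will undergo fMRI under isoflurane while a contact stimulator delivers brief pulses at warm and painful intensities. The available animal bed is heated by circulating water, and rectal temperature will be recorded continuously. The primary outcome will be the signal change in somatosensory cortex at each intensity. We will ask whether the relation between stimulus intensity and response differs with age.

Thermal eligibility. Normal rectal temperature alone will not qualify a scan. Water-heated beds can produce belly contact of 45 °C or more while the core is normal and the back is near 35 °C. Animals will therefore rest on a grid in a chamber with independently heated floor and shell and air at 36.0 °C, an arrangement that abolishes the hot contact.

Measurement. Fiber-optic probes will be calibrated in the magnet, where they can read several degrees too low. A run will be eligible when rectal, back and belly temperatures all remain at 36.3 ± 0.5 °C. Eligibility will be decided before activation maps are viewed.

Other data. Any scans acquired on the water-heated bed will be reported separately with the contact temperatures directly over its pipes. Hot or unmeasured contact will be listed as a possible confound whose influence on pain responses is unknown.

Primary comparison. We will fit a mixed model with age, intensity and their interaction, with a random effect for mouse, and test the interaction using eligible chamber runs.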